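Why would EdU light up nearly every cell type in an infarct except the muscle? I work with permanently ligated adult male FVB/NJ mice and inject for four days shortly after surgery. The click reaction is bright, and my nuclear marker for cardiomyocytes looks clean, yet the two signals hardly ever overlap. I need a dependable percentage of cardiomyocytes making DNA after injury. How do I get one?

Most people would raise the EdU dose or image more fields. However, your bright nonmuscle cells show that delivery and detection already work, and neither change can reveal replication that has yet to happen. The label clears soon after each injection, while the myocytes reach their maximum around two weeks after ligation. Dosing in week one sacrifices about nine tenths of the attainable signal, often more.

Run a fresh cohort with daily intraperitoneal doses of 200 µg from day 12 through day 15, ending on day 17. Sample five planes at 500 µm steps from the tie, and determine what share of cardiomyocyte nuclei contain EdU, keeping zones and animals separate.

Overlap will still be rare. Roughly half a percent at the border and two percent in the infarct is normal, so budget for about 5,500 and 1,300 nuclei to achieve 20% counting error. Shams should show almost none.

Treat those dates as provisional, since support is limited. Check them with staggered four-day windows across three weeks, especially if you switch to neonates or reperfusion.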